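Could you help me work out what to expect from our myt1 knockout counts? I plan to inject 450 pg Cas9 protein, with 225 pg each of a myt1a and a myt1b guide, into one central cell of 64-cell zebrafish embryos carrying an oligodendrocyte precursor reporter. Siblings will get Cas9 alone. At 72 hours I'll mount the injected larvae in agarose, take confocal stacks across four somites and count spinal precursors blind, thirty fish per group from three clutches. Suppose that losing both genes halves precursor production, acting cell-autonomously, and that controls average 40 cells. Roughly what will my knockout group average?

The count depends on how many spinal precursors descend from cells that actually received Cas9. Injection at the one-cell stage can reach the whole embryo, and the earliest blastomeres still share cytoplasm through the yolk. By the 64-cell stage, however, the central cells are closed off by membranes, and Cas9 with its guide is far too large to cross gap junctions. Editing will therefore be confined essentially to the descendants of the one injected cell, roughly 1/64 of the embryo's cells.

Because the effect is cell-autonomous, the unedited cells will produce precursors normally. If a fraction f of the precursor-producing lineage loses both genes, the expected count is 40 × (1 − f/2). With f at 1/64, that gives about 39.7. The clone will not be spread evenly, so some fish may have a larger contribution in your four somites and many will have none, particularly as central cells tend to supply anterior ectoderm. Even a generous 10% contribution would give 38, and you would need half the lineage knocked out to reach 30.

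Incomplete editing within the clone would shrink the effect further, since all four gene copies must be disrupted and some repairs will preserve function. That is a minor issue here, though, because even perfect editing of the clone would barely move the mean.

Expect your knockout group to average about 39 to 40 cells, indistinguishable from controls with thirty fish per group, and do not read that as evidence against a role for myt1. To approach 20, inject at the one-cell stage and confirm editing at both loci. As a rough guide, double knockout in 60 to 80% of cells would give 24 to 28 precursors. If you want a mosaic experiment, co-inject a lineage tracer and compare precursor production within marked knockout and control clones.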